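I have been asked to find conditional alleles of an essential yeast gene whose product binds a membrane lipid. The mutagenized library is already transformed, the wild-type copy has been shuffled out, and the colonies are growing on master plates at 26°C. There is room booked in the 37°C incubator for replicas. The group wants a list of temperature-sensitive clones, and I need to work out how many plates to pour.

A quick list based on 26°C and 37°C would label as normal any clone that fails only between them. Heat can weaken a protein, but it also raises the levels of some ligands, including PI(4,5)P2. Extra lipid might support a poor binding pocket, so a mutant can fail at 35°C and still grow at 37°C.

That means I need three replicas per master, for 26°C, 35°C, and 37°C. The middle plate has to be in this first round, because I cannot retest colonies I have thrown away. After two days, I will pick everything that grows at 26°C and fails on either warm plate.

Then I will spot the picks beside wild type at 26, 30, 35, and 37°C, with a thermometer in each incubator. I will repeat any reversal, list growth at every temperature, and assign each clone the restrictive temperature where it grows worst.

This behavior is known from only a few related alleles, so my gene may not show it. Keeping both warm plates lets me find out.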